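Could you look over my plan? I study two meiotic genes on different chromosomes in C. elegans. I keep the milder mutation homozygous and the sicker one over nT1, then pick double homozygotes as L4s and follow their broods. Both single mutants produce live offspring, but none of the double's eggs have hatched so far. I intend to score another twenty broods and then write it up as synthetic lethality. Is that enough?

The usual design balances the sicker mutation and assumes the balancer stops mattering once it segregates away, but that assumption can fail. With mus-81; him-6 or slx-1; him-6, nT1 parents lead to apparent complete lethality, whereas balancing the chromosome I mutation over hT2 gives about 15–20% viability and is the preferred route. Twenty more broods from your stock would repeat any such bias.

1. Rebuild the double with another balancer, preferably over the milder mutation. Alternatively, recover it from unbalanced heterozygotes by genotyping.
2. Score the hatched fraction from first-generation homozygotes, and compare it with the product of the single-mutant fractions.
3. Try to propagate the double without a balancer for several generations, and genotype the survivors.
4. Repeat with a second allele to guard against a background suppressor.

If the routes disagree, report both and favor the one supported by propagation and the second allele. Your zero may be real, since the evidence covers few genotypes and the cause is unknown. For now, write that no eggs hatched from nT1-derived homozygotes and that the balancer may contribute.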